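Four days after receiving a fluorescent reporter gene, a leaf glows brightly. Give it genes for the bioplastic PHB instead, and that day's harvest can look empty. The polymer becomes measurable by day thirteen, following a second dose, probably in part because it accumulates slowly.

People fishing for sugar-binding proteins displayed on phage meet a similar difficulty. Rare binders gain so little ground per round of selection that the customary three rounds miss them. In both trades, convention calls time before a capable performer has finished.

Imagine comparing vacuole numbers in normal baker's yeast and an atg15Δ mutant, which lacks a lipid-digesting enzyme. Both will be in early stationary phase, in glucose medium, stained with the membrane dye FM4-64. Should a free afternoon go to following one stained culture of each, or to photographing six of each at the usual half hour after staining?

The half hour, like the four-day harvest, was chosen for a speedier case, namely growing cells. The dye has to travel inward from the surface, and dye caught midway looks like many little vacuoles. Six replicates would only repeat the overcount.

Follow the single cultures first. For reasons unknown, normal yeast at this age should be allowed about three hours, and the mutant is frequently unfinished by then. Keep each in its own spent medium, look at three, four and five hours, and pick a time for each strain. If clear rings never emerge in the mutant, identify its vacuoles by transmitted light.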